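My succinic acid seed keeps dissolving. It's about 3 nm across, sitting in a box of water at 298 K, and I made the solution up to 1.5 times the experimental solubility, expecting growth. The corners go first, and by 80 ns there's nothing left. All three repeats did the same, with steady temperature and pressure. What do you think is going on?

Your seed is most likely below the critical size. Small crystals are more soluble than bulk, and 1.5 times saturation is little protection at 3 nm. The Gibbs-Thomson critical diameter is 4γv/(kT ln S). With a molecular volume of 0.125 nm³ and an assumed interfacial energy of 20 to 40 mJ/m², that gives roughly 6 to 12 nm. Losing the corners first fits, though any dissolving crystal does that.

Two other things could contribute:

- The model's solubility may be well above experiment. Errors of severalfold are common, so your solution could be undersaturated. Set concentrations relative to the model's own value.
- The force field may describe the crystal poorly. Run the periodic beta form for 10 ns with anisotropic pressure coupling, checking that the cell stays within about 5% and the hydrogen-bonded chains survive. If they don't, examine the charges and the acid and backbone torsions.

Do that cheap bulk check first. Then put a periodic slab, about 4 nm thick, against your present solution, exposing a fast-growing face. A slab has no corners or curvature, so if it grows, seed size was the problem. If it steadily loses layers, the solution is undersaturated for your model. Running at 1.5, 3 and 6 times experimental solubility for a few hundred nanoseconds each should help bracket the balance point. Count crystalline molecules using neighbor orientation as well as distance, so that adsorbed ones don't pass for growth.

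For the next seed, try 6 to 8 nm at about three times the model's solubility, with at least 2 nm of solution on every side. Restrain it for the first few nanoseconds while the solution settles. Measure concentration far from the seed, since growth quickly depletes a small box.

If you mainly want growth rates, stay with slabs, adding constant chemical potential MD through PLUMED if depletion interferes. If even the most concentrated slab dissolves, I'd change force field.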